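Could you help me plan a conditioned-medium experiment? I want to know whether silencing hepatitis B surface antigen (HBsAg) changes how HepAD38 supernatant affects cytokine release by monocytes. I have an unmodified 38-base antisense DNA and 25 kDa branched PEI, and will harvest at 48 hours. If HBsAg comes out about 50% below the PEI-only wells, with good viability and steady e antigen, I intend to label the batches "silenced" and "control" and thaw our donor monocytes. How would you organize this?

Change how you make the supernatants before you thaw anything. In HepAD38 cells, branched PEI plus unmodified DNA of that length gives roughly a 50% fall even when the sequence targets nothing. Viability and e antigen hold steady, and PEI alone has no effect. Your criteria could therefore all be met without silencing, and you would attribute any cytokine difference to a knockdown that never occurred.

1. Transfect with One-step DNA Transfecter or X-tremeGENE 9, which deliver short single strands to these cells without that fall.
2. Make the control batch with a non-targeting, unmodified 38-base strand at the same dose and carrier ratio.
3. Measure HBsAg in both batches at 48 hours, and judge silencing by the difference between them.
4. Compare monocyte responses between those same two batches.

Should PEI be unavoidable, try that matched strand in PEI as your reference first, with carrier-only wells alongside to reveal its own effect. Commit the donor cells once the antisense batch reads reliably below the non-targeting batch.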